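If I mapped chromatin, I would assume that a promoter yielding no nucleosome-sized DNA after nuclease treatment had no nucleosome packaging it. Today's reading says otherwise. Fragile nucleosomes are cut into pieces too short for the usual size filter, so their sites merely look empty.

I also read about FTMap, which finds drug pockets by counting clusters of simulated probes. Its soluble-protein threshold rejects many real pockets in membrane receptors, probably because probes are diverted elsewhere or divided among adjacent spots. In both fields, a familiar example has become an entrance requirement. Now for my own job.

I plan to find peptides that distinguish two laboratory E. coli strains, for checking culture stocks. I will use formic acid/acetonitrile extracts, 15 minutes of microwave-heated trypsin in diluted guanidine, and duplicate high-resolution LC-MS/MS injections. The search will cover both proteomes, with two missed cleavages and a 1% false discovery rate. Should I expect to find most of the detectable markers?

My entrance requirement is the cleavage limit. Long peptides from an unfinished digest stand where the fragile nucleosomes and low-scoring pockets do. A strain difference carried only on a peptide with four uncut sites would never be scored, so I should expect too few markers, and might think the strains harder to separate than they are.

My remedy is simpler than theirs. Short DNA fragments need their own analysis, and pockets need ranking, whereas I can just enlarge the search.

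Heavily miscleaved peptides can make up most of this kind of digest, and five missed cleavages usually give about 2.4 times the peptides that two do, though markers needn't rise proportionally. Since my identifications can't show what was barred, I'll plot every fragmented precursor's mass. I'll allow about 6,000 Da, try limits of two through five at constant false discovery rate, and go higher if needed. Both strains will get the lowest limit near the plateau.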